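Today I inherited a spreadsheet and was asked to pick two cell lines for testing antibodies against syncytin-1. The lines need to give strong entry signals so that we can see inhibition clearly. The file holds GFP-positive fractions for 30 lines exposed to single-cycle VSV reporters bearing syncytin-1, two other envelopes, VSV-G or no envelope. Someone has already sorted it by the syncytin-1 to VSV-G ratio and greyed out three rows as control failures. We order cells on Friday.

I could take the top two rows, but what put them there? Mediocre syncytin-1 entry divided by very poor VSV-G entry gives a splendid ratio, and I would have little signal to inhibit.

The grey rows bother me too. They might be blocked only at VSV-G entry. If any envelope reproducibly exceeds that line's dose-matched envelope-free wells, the core works there, and syncytin-1 itself counts. My best candidate could be greyed out. Rows with no signal at all, even on a later reading, I will call unresolved.

So I will return to the unsaturated fractions, check that cell numbers matched, and calculate m = −ln(1 − p) from each fraction p. Dividing m − m_background by stock volume gives T. I will rank syncytin-1 by log10(T_line/T_reference), using the same stock on one susceptible line, and keep VSV-G beside it for information.

That ranking is only a convention, so I will retest my favourites. If either admits syncytin-1 alone, I want receptor knockdown to confirm specificity before we judge any antibodies on it.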